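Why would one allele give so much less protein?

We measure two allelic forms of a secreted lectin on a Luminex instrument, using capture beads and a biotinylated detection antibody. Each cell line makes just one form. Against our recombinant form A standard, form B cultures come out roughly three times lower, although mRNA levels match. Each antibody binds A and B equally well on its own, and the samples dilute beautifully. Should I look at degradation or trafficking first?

Check calibration first. Your beads form a sandwich, and separate binding tests miss how well captured B is detected. Responses can differ severalfold, possibly through shape changes on capture, while dilutions remain linear. Purify both forms from your host and process, quantify them by A280 and run both series together in sample matrix. Calculate r = B's apparent concentration against A / its known concentration. Read B against B, dividing old results by r only if r is constant across dilutions. Without purified material, compare by stained-gel densitometry. Pursue the biology if the gap remains.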